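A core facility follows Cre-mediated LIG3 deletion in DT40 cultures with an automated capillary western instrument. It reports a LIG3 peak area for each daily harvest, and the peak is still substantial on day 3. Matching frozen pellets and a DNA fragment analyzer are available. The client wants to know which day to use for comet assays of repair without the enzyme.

Choose the day by measuring how well whole-cell extracts join cohesive-ended linear plasmid. The reason follows from what generates each signal.

An antibody peak sums active enzyme, inactive enzyme, and anything cross-reacting at that size. Capillary separation cannot tell you which contributes, so a large peak is compatible with almost no function.

Joined DNA requires catalysis. In DT40 extracts at 10 mM MgCl2, that comes mainly from LIG3, although LIG1 and LIG4 support repair inside cells. Crude extract therefore suffices.

Incubate 0.5 to 2 µg with 50 ng of plasmid in ATP-containing buffer for an hour at 25°C, deproteinize, and separate. Then J = products/(products + linear substrate). Verify circle, dimer, and multimer assignments on agarose. If J matches control extract diluted tenfold, roughly a tenth of the activity remains.

Expect collapse by days 2 to 3 and apoptosis from about day 4. Comets consequently belong on days 3 to 3.5, whatever the peak shows. Findings differ among laboratories, so check activity and apoptosis in these cultures first.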